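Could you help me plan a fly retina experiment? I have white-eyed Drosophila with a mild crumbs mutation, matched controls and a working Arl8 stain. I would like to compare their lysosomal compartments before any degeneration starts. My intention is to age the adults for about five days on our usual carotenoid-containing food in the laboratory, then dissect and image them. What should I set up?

Enlarged Arl8 compartments develop in this mutant in response to light, probably as rhodopsin turnover burdens its lysosomes. Ordinary laboratory lighting could therefore leave your genotypes indistinguishable. Set up five 12-hour days at 2,100–2,500 lux, separated by completely dark nights. This allele withstands ten such days. Before measuring spots, check that control Arl8 forms rows, which bright days bring out, and that phalloidin shows preserved mutant rhabdomeres. The evidence covers just one allele, so calibrate others individually. Some mutants degenerate under weaker cycles, and some reveal different endolysosomal defects in room light.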